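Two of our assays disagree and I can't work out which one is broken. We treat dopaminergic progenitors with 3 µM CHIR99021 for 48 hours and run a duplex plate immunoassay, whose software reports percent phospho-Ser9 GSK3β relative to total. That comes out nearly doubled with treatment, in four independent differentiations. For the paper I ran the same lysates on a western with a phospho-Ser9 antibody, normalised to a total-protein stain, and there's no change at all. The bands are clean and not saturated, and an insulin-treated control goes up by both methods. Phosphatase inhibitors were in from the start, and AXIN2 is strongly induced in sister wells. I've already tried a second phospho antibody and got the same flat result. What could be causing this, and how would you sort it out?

Probably neither is broken. CHIR99021 can lower total GSK3β protein over a treatment this long. The plate reports phospho-Ser9 divided by total GSK3β, whereas your western reports phospho-Ser9 per unit of total protein. If total GSK3β roughly halves while the phospho signal holds steady, both results follow. Insulin would agree in both because it raises phosphorylation acutely without changing the total.

1. Export the raw plate signals and examine each channel separately, per µg of lysate. Flat phospho with roughly halved total would explain the discrepancy without another experiment.
2. Blot the same lysates for total GSK3β, normalised to the protein stain, ideally using a different epitope from the kit's. If it falls, your western phospho-to-total ratio should match the plate.
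3. If total falls only on the plate, suspect epitope masking or a nonlinear response. Run a dilution series, and spike CHIR99021 into vehicle lysate to test for interference.
4. If the raw plate phospho signal really rises, check for cross-reactivity with GSK3α phospho-Ser21, which the western separates by size, and rely on the western meanwhile.

For the paper, show phospho, total and their ratio separately, since the ratio alone would suggest more phosphorylated protein. If total is down, confirm it in whole-cell SDS lysates to exclude poorer extraction. Your AXIN2 induction already shows that the drug worked, and CHIR99021 inhibits at the ATP site, so Ser9 need not change.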